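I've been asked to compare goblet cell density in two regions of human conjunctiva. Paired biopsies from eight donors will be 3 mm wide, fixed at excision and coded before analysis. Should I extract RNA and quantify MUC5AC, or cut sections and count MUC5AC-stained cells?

Donor variation is the obvious objection, but pairing deals with it. What makes me pause is using a stored product as a marker, since stores can remain after the process that filled them stops. Cultured conjunctival outgrowths keep staining and releasing mucin when the transcript is undetectable and full-length protein is scarce, perhaps for that reason. For those, I'd follow RNA, large protein and both mucin pools from fresh tissue onward.

That mismatch needs time in culture to develop, though. These biopsies are fixed as they leave the eye, so their filled cells are the ones the donor had, and histology is the standard way to count them. Bulk RNA would blur cell number with expression per cell. I'll stain the sections, count positive cells per millimetre of epithelium, and compare regions within each donor.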